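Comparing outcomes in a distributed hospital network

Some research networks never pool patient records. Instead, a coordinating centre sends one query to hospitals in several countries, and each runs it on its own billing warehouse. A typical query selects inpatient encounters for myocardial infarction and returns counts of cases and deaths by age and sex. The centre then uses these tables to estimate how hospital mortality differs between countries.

Hospital deaths from infarction cluster at the very start of care, with about a quarter occurring on the day of arrival. Whether these encounters are labelled inpatient depends on local billing rules. One query therefore captures them at some sites and misses many at others, which then appear safer.

Ask each site how it records deaths before admission, and request deaths by length of stay. Where inpatient records omit emergency deaths, request the number, E, who died unadmitted with infarction as their first diagnosis. Replace deaths over cases, D/N, with (D + E)/(N + E).

If those counts are unavailable, have every site remove all stays that begin and end on the same date, subtracting the deaths from D and both deaths and survivors from N. This improves comparability but understates absolute mortality and misses brief overnight stays.

Report conventional and aligned ratios, standardized by age and sex under the same transfer rules. These corrections have had limited testing, so run both wherever possible and see whether they agree.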